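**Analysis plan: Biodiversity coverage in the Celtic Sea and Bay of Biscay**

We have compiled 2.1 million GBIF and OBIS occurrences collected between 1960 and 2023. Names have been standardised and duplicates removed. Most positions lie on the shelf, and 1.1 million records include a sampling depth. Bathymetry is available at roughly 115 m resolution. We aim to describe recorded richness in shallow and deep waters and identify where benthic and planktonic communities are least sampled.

**Rationale.** Deleting records deeper than their pixel could remove about half of those with depth, mainly from the shelf. Only about a quarter of our compilation would then be classifiable, and benthic records might form just a few percent of that. Plausible but untested reasons are that bottom samples lie at the threshold and that all species from a station fail together. Failure therefore does not establish that a record is wrong.

**Procedure.**

1. We will pilot steps 2–4 on a random sample before fixing the expected loss, because evidence from elsewhere is mixed and may not transfer to this region.
2. We will split the region at the 500 m contour and exclude shallow-zone records reporting depths beyond 500 m. We anticipate losing well below 1%. This screen is blind to errors within zones.
3. Records without depth will be zoned by position, flagged, and included in coverage and richness analyses.
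4. For the others, we will compute d = sampling depth − seafloor depth, both positive downward. With tolerance t based on reported depth accuracy, the classes will be planktonic (d < −t), benthic (|d| ≤ t), and below the seafloor (d > t). Coastal records lacking a pixel will be counted apart.
5. Below-seafloor records will be retained but withheld from the habitat split. We will map them and tabulate them by source, station, decade, and zone. Small offsets will suggest resolution mismatch, while large or constant offsets will prompt metadata review.
6. We will vary t and report the resulting counts, without assuming that widening it recovers most records. Coordinate uncertainty may often be missing.
7. We will trace known bottom-dwelling taxa through the classes, since these describe position rather than ecology.

**Reporting.** Contour exclusions and pixel flags will appear separately, each with its denominator. Every apparent benthic gap will be shown alongside the records withheld there.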